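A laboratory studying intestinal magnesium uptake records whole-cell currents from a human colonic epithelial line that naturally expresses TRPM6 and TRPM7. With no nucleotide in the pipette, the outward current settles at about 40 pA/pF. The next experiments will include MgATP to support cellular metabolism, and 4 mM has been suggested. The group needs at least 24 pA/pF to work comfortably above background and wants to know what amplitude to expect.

A whole-cell current is the sum of the currents through all open channels, and as the pipette solution replaces the cytosol, its MgATP sets how much of that activity is suppressed.

Let c be the MgATP concentration. Describe the ratio of suppressed to remaining activity by the empirical relation (c/K)^h, where K is the IC50 and h is the steepness. If block is complete at saturation and f is the fraction remaining, then (1 − f)/f = (c/K)^h. With I0 as the nucleotide-free amplitude, rearranging gives

I = I0 / (1 + (c/K)^h).

Expecting an unchanged 40 pA/pF amounts to making K infinite, as the reported insensitivity of overexpressed TRPM6/TRPM7 might suggest. Native TRPM6, however, only about doubles K, from 1.5 to 3.2 mM in mouse trophoblast stem cells. The reason for the discrepancy is unresolved.

Taking K = 3.2 mM and h = 1.8 gives f ≈ 0.4 at 4 mM, or 16 pA/pF, which misses the target. At 5 mM only about 30% remains. To find the highest acceptable concentration, solve for c:

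c = K × ((1 − f)/f)^(1/h).

The target requires f = 24/40 = 0.6, so c is about 2.5 mM. Choosing 2 mM leaves a margin, at about 28 pA/pF. If TRPM6 is scarce and K is nearer 1.5 mM, the limit falls to about 1.2 mM.

The derivation holds free Mg2+ constant, since it inhibits separately. Match it between solutions, and expect the MgATP inhibition to persist.

These constants come from one mouse cell type, so test them in the colonic line. Alternate nucleotide-free and 2 mM recordings, measuring at +80 mV after full development, around 400 seconds. Verify outward rectification and suppression by high internal Mg2+. If the ratio is far from 0.7, titrate MgATP and refit K and h. Finally, calculate cell numbers from the mean and variance in the chosen solution, where leak and noise will weigh more heavily.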